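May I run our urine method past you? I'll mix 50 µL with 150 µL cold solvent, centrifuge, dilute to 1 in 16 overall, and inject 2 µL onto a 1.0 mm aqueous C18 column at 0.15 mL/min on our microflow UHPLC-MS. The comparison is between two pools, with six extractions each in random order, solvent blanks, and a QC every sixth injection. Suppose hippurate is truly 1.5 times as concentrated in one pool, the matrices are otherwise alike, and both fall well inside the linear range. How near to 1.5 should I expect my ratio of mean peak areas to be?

Let's start with what cancels. Both pools get the same dilution, and with matching matrices we expect the same recovery and ion suppression. Since both are within the linear range, those factors drop out of the ratio.

Next we can check the injection. The extract is 75% solvent, and a further fourfold dilution, assuming it is aqueous, brings that to about 19%. We inject 2 µL into a column holding roughly 50 µL of liquid if it is 100 mm long. That might broaden very early peaks, but hippurate is reasonably retained under the usual acidic conditions, and any modest broadening would affect both pools equally.

Could the narrow column and low flow make areas erratic? A flow of 0.15 mL/min on a 1.0 mm column corresponds to about 0.66 mL/min on a 2.1 mm column, and is comfortable for a microflow pump and electrospray source. If we allow a rough 5 to 10% CV for extraction and injection together, six extractions per pool give a standard error on the ratio of about 3 to 6%, or 0.04 to 0.09. We would need a CV near 30% to seriously blur this difference, which is unlikely for such an abundant analyte and would show in the replicates and QCs.

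So we should expect a ratio close to 1.5, typically about 1.4 to 1.6, or nearer 1.35 to 1.65 if precision is at the poorer end. There is no evident reason for systematic bias, and we can run the method as planned.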